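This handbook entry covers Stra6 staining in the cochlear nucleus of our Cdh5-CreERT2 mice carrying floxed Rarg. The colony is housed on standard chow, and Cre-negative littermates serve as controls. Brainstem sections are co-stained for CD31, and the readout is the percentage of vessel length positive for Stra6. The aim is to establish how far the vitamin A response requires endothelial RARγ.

1. Feed vitamin A-free diet from embryonic day 14 through nursing and after weaning, monitoring growth. Chow induces Stra6 that can outlast deletion by weeks and resemble compensation.
2. At four weeks, give both genotypes 2 mg tamoxifen intraperitoneally daily for three days, so RARγ disappears while Stra6 is low.
3. At five weeks, supply 14,000 IU/kg vitamin A, because controls must regain their signal. Leave some of each genotype depleted as baselines.
4. Collect at six weeks, verify deletion, and compare rises above baseline, scoring strong staining separately. This tests induction; maintenance may differ.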